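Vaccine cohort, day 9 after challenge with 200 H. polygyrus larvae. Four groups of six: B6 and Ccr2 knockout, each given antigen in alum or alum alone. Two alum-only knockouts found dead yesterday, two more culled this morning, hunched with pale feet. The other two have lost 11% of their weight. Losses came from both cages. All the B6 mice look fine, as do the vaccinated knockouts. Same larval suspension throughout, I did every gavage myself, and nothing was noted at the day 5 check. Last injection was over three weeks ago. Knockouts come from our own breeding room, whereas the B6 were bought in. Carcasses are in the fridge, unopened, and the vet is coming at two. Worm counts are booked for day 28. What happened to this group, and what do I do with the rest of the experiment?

Most likely they bled into the gut as the worms left the intestinal wall, around days 7 to 9. Even a routine 200 larvae can kill unvaccinated Ccr2 knockouts while vaccinated ones survive. Without recruited monocytes, they may fail to repair the damage or contain bacteria, though the mechanism is unsettled. Pale feet favour bleeding but also fit septic shock. Vaccination may have spared the other knockouts by trapping larvae before they emerged. A background infection or different microbiota in your colony could contribute. Overdosing is worth considering only if this group got the last of a settling suspension.

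Ring the vet now about the two survivors. With four of six lost, I would cull both today for fresh samples, immediately if they are pale, cold or hunched. Take blood for haematocrit and serum, culture spleen and peritoneal fluid before opening the gut, and fix Swiss rolls. Keep the carcasses chilled, not frozen, and open them with the vet, this morning's first. Bloody or black gut contents with a low haematocrit indicate bleeding, whereas cloudy fluid, adhesions and enteric bacteria in fresh spleen indicate leakage. Count wall nodules and worms as a rough dose check. If the gut looks unremarkable, request a full necropsy and colony health screen.

Continue the other three groups if the vet agrees, with daily weights, wet mash and twice-daily checks through day 14 at least. I expect the vaccinated knockouts to stay well. Agree endpoints today, such as pallor, bloody faeces, persistent hunching or 15% weight loss (sooner if your protocol requires), and report the deaths as your approval specifies. Add egg counts on days 14 and 21.

Day 28 can still answer your main question. Compare vaccinated knockouts with vaccinated B6, giving the difference with a confidence interval, and use alum-only B6 to confirm the challenge worked. Near-zero burdens in both vaccinated groups, including the gut wall, would indicate that clearance does not need CCR2. State that any percentage protection uses B6 controls. Show survival beside the counts, marking the lost group as unavailable, never zero.

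Before repeating, get approval to pilot 50 and 100 larvae in a few knockouts and wild-type littermates, since lower doses may not be safe either. Alternatively, sample alum-only knockouts and matched comparators on days 5 to 6, which measures establishment and cell recruitment but not expulsion. Mix treatments within cages in future.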